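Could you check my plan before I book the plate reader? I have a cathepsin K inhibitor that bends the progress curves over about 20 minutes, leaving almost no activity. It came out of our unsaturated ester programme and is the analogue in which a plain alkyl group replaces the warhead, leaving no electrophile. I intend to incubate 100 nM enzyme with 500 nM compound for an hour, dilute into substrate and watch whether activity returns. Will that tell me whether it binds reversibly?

Most people would start with one hour and a dilution, and here that is right. An additional 12-hour preincubation matters for mild Michael acceptors, which can suppress an enzyme in minutes yet take hours to bond permanently. Your analogue has no electrophile, so there is no such reaction to wait for.

Dilute 100-fold into substrate at about five times Km, alongside a vehicle control incubated for the same hour. Divide the final rate by the control rate. If substantial activity returns, report reversible inhibition and state the preincubation time.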